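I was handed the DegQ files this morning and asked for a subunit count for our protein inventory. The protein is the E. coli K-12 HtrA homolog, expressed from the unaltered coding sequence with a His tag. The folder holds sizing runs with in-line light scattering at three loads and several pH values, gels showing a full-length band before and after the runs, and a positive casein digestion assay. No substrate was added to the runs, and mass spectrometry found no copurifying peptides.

I should calculate the count directly from these runs and report it. The thing that would have stopped me is an alanine at the catalytic serine, since that change can make an HtrA assemble differently, and cleaning out ligands would not exclude it as the cause. This gene is unaltered, though, and the protein is whole and active. I have the reference material already, so there is nothing to reclone.

I'll set the baselines, check the detector calibration against the standard, and read the molar mass across each peak. Dividing by the mass of the mature tagged chain gives the number of subunits. Where the column estimate and light scattering disagree, I'll favor light scattering, because elution also depends on shape.

Next I'll line up the three loads to see whether mass rises with concentration, and then do the same for pH. If the count shifts, I'll list each state with its conditions. A trimer or something larger would be unsurprising for a Gram-negative HtrA, and I can enter it as measured.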